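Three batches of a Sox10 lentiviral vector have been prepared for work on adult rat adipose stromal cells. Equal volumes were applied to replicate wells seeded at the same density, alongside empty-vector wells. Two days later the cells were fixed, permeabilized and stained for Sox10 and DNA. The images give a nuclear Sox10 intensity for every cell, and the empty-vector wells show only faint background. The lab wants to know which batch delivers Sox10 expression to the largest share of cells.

The calculation follows from what makes a nucleus bright.

First, every nucleus contributes some background fluorescence, and a cell expressing the transgene adds a specific signal. Empty-vector wells show the background alone. Choose a threshold near the top of their distribution, such as the 99th percentile, and call the fraction above it b.

Second, let f be the fraction of cells expressing the transgene. If these lie clearly above the threshold, they are all counted, along with a fraction b of the remainder. The observed positive fraction is therefore p = f + b(1 − f).

Third, rearrange to obtain f = (p − b) / (1 − b). When b is small, this is nearly the plain ratio of Sox10-positive nuclei to intact nuclei.

Fourth, ask whether the stain represents the property being ranked. That link breaks when Sox10 cocktails are judged for their ability to make oligodendrocyte precursor-like cells. Sox10 alone drives proliferation and O4 in stromal cells that have not fully converted, while MBP, MOG, CNPase and O1 are detectable from the outset. A conversion ranking therefore needs myelin-associated glycoprotein plus a small, branched shape, and must wait three to four weeks or more.

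Here the property being ranked is delivery of Sox10, and the antibody detects that very protein. No change of identity is being inferred, so no lineage marker or long wait is needed. Waiting would actually blur the comparison, because Sox10-expressing cells gradually outgrow their neighbors. At two days they have had little time to do so.

Finally, calculate f for each well, average the replicates for each batch, and choose the highest. Check total nuclei for signs of cell loss. If all batches approach 100%, repeat with diluted vector, since saturation hides differences. The ordinary positive-cell count answers this question.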